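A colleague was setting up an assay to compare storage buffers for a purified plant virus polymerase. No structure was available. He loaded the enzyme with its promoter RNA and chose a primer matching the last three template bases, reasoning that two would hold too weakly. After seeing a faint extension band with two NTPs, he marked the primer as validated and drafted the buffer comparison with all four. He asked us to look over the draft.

The validation needs to be finished before any buffers are compared. Some polymerases clamp the template so that one base sits at +1, where the incoming nucleotide binds, and the next is inaccessible. A primer reaching for that hidden base may extend a little in a partial mix, then fail when the NTP matching +1 arrives, probably because the NTP takes its place. Every buffer would then look bad.

He should make a second primer that overlaps by two bases and is otherwise identical. He should run both without the NTP matching base 2, if the template allows extension that way, then with it, and then with all four. If the three-match band disappears while the two-match band lengthens, he should keep the shorter overlap.

He also needs a no-primer lane, although an active enzyme may leave it blank. A dinucleotide complementary to the first two template bases is a better test of activity.

This concern comes from qualitative work on a different polymerase. His enzyme may accept either primer, and these lanes will tell him.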